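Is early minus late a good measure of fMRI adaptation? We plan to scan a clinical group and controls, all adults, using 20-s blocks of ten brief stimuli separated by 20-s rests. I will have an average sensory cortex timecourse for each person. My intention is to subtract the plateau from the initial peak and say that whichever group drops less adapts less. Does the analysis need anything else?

It needs the signal after the block. Every stimulus leaves an undershoot that lowers later responses while mostly sparing the first peak. In a linear model of your timing, making that undershoot about a third weaker can lift the plateau by nearly half, depending on the parameters, without any adaptation. Some real group differences likely owe something to this.

Convert to percent change from the average of −4, −2 and 0 s relative to block onset. Take means at 4–6 s for the transient, 12–20 s for the sustained response and 26–30 s for the offset, checking those windows on the pooled curve. Report each group difference with its confidence interval.

If transients and offsets are comparable, your reading is reasonable. If offsets differ, start by trying the sustained comparison in subgroups with matching offsets. With similar transients, I would favour adaptation as at least part of any surviving gap. I would switch to undershoot if the gap shrank and summed undershoot differences from widely spaced single events also predicted it. Hold the adaptation claim until you have compared offsets.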